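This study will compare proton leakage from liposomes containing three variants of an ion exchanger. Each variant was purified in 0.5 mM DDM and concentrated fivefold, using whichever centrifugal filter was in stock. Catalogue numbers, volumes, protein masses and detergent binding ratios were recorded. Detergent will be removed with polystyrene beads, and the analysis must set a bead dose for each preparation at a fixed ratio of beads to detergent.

The usual calculation treats micelles heavier than the cutoff as fully retained, but actual retention depends strongly on the device and starting concentration. Preparations could therefore receive unequal bead ratios, and leftover detergent could masquerade as a leaky variant.

We will first identify each filter's material and cutoff. For this buffer, the provisional retention factor, cf, will be zero for 50 kDa polyethersulfone (PES), and about 0.6 for 30 kDa PES or 50 kDa regenerated cellulose. Free DDM will be calculated as initial × [1 + cf × (n − 1)], where n is the fold concentration. This predicts 0.5 mM or about 1.7 mM, respectively.

Each bead dose will be based on free concentration times retentate volume, plus protein-bound DDM and any DDM added during reconstitution.

Because these factors are only approximate, we will spin buffer in each filter type and confirm that detergent in the retentate and filtrate accounts for the feed. Protein-rich samples will be assayed directly, since they may retain more and bound detergent may dominate.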